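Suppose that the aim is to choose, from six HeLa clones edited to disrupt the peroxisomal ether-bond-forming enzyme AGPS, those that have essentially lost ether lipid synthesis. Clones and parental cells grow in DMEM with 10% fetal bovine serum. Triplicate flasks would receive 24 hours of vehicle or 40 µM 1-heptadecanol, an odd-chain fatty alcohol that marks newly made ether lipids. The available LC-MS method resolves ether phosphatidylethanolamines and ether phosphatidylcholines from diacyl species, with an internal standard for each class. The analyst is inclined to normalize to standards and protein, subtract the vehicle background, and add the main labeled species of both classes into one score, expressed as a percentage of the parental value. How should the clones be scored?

AGPS replaces the acyl group of acyl-dihydroxyacetone phosphate with a fatty alcohol, so heptadecanol enters ether lipids through the very step that was edited. Supplying the alcohol bypasses its production, but cannot bypass AGPS. A true null should therefore make essentially no ether lipid with a seventeen-carbon alkyl or alkenyl chain.

Serum supplies ether lipids, and bovine material contains some odd chains, so a null could still show peaks at the relevant masses. However, vehicle flasks receive the same serum, and subtracting each clone's own background removes that contribution.

Cells can also oxidize heptadecanol to heptadecanoic acid, which enters diacyl phospholipids without AGPS. Those products could be confused with ether species of the same nominal mass, but this method resolves them. Some of the acid might be attached to a serum-derived ether backbone. That would require a saturated chain at the sn-2 position, which favors unsaturated chains, so I expect little contribution to the main labeled species.

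Could adding the classes conceal surviving activity? The sum will be weighted toward whichever class labels more strongly, probably the ethanolamine lipids. That would matter if the question concerned headgroup distribution. Here both classes lie downstream of the same enzyme, and their sum can approach zero only if both are small. Each has its own standard to correct for recovery and ionization, and summing also makes the score less sensitive to clonal differences in how label is shared between them. Meanwhile, a full day with abundant precursor gives a partly active clone ample opportunity to reveal itself.

I am fairly confident that the analyst's scoring is sound. Normalize to the class standards and protein, subtract vehicle, add the main labeled species of both classes, and express the total as a percentage of parental. The clones to choose are those whose triplicates sit at or near zero.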